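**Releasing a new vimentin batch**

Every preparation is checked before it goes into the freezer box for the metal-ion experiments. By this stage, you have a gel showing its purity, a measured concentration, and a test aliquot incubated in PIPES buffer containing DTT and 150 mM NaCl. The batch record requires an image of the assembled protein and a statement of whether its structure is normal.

1. Check the aliquot's salt. Zinc produces bundles that grids can miss, requiring unwashed light microscopy on a slide. This aliquot contains NaCl, so proceed with standard negative staining.
2. Fix with glutaraldehyde to preserve the filaments, then adsorb onto a carbon-coated grid.
3. Wash and stain, to remove salt and provide contrast.
4. Examine several squares by electron microscopy, because single filaments are below optical resolution.
5. Release the batch if long filaments about 10 nm wide predominate, since these indicate normal assembly. Investigate scarce or irregular material as a possible batch fault.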